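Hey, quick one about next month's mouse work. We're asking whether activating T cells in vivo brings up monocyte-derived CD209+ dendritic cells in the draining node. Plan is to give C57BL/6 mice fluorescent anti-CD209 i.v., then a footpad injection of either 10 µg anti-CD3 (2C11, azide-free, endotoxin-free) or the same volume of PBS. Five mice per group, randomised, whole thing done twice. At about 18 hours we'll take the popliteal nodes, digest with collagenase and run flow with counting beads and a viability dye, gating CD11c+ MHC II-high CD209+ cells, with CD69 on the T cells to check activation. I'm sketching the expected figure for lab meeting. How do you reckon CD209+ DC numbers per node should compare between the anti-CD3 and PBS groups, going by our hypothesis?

What we physically count is live CD11c+ MHC II-high cells that have picked up the injected anti-CD209. So let's ask what could raise that count if T cell activation contributed nothing.

The antibody itself is one candidate, because 2C11 has an Fc region and PBS doesn't control for that. CD69 would confirm activation without proving that it caused the rise. However, Fc engagement or T cell coating alone would have to recruit and differentiate monocytes on a substantial scale. Ten micrograms of endotoxin-free IgG is a weak stimulus by itself, and although coated T cells could cluster Fc receptors, that same cross-linking drives strong T cell activation, with CD40L, GM-CSF and TNF. Activation is much the likelier driver. Matched hamster IgG would check the simple Fc effect, and cyclosporin A would help separate coating from activation in a follow-up. Fc-silent 2C11 would be ambiguous because it also activates poorly.

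We could also be counting more label uptake, since an inflamed node admits more antibody, and macrophages can capture it. Our CD11c and MHC II gate removes much of that background, so a large, distinct population is unlikely to arise this way. A labelled isotype would check it, while CD11b, CD64 and Ly6C would help support monocyte origin. If there were no real induction, we'd expect similar counts, or a modest rise in step with overall node cellularity, despite high CD69.

Going by our hypothesis, then, we draw a low PBS baseline and clearly more CD209+ DCs per draining node with anti-CD3, in both experiments. Severalfold is reasonable for a sketch, though the size is only a rough guess. We plot bead-corrected counts for each mouse, with their share of total DCs and T cell CD69 alongside. That result would support the hypothesis, with the activation-blocking experiment as the next step to establish the mechanism.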